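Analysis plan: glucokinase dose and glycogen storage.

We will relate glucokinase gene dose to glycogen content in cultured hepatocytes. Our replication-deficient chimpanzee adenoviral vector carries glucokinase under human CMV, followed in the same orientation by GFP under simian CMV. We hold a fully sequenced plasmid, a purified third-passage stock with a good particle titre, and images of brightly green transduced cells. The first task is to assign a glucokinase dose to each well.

Tandem human and simian CMV promoters can recombine during adenoviral growth despite only about 61% identity, nearly eliminating the intervening gene within three passages. Titre and GFP survive this deletion, so neither establishes glucokinase dose. Because evidence on loss rates is thin, we will test our stock by qPCR, dividing its glucokinase/backbone ratio by the plasmid's to obtain an upper bound on the intact fraction. If loss is substantial, we will rebuild with human CMV and the unrelated EF1α promoter, then retest before assigning doses.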